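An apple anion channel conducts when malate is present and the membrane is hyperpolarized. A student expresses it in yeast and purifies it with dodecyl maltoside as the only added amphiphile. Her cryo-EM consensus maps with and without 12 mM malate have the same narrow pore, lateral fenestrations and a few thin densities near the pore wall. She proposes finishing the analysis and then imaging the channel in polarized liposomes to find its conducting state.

A consensus map arises by averaging particles in whichever states the sample allows. Two maps can match because the ligand cannot bind, because binding is insufficient for opening, or because averaging hides a small responding population.

**Question 1. Is there reason to repurify before following her plan?**

No. That would be warranted if the samples contained cholesteryl hemisuccinate (CHS). In a fenestrated channel, its succinate can reach the malate-binding arginines and apparently trap lipid-plugged states, although the evidence comes from a single protein. One would then inspect the maps for sterols and repeat both conditions without CHS. Here, dodecyl maltoside was the only amphiphile added, and it has no carboxylate. She already has the appropriate pair of samples.

**Question 2. How should she finish the analysis?**

She should first classify both datasets with equal care, masking around the pore and fenestrations and applying no symmetry. She should compare side chains and pore contents as well as backbones. Next she should identify the thin densities. Lengths of 16–18 carbons would favor phospholipid over her twelve-carbon detergent, and tandem mass spectrometry of a lipid extract would show what copurified without locating it. Finally, she should measure the pore with and without any modeled lipid. A radius that stays below roughly 1.8 Å means that the protein itself is too narrow for bare chloride.

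**Question 3. If the datasets still agree, what follows?**

She should go ahead with the liposomes. Her recordings require hyperpolarization, and micelles provide neither a voltage nor a bilayer. She should verify activity and membrane potential after reconstitution, then image with and without malate, including unpolarized controls. Any new ligand contacts can be tested by mutagenesis and patch clamp, and any widened pore by simulation under voltage. Meanwhile, she can report that malate produced no detectable structural change in detergent at zero voltage.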